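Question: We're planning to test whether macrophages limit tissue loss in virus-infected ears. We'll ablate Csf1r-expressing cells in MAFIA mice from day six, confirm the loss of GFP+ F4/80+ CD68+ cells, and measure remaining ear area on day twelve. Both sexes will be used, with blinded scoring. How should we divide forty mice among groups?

Best answer: Your groups depend on what gets removed, and one gene's expression is deciding that. A gene considered specific to one lineage is often active in others that nobody surveyed, whose contributions then go to the intended target. OX40-Cre, for instance, is used to delete genes in T cells but also acts in epidermis, so disease that starts in skin cells can be blamed on T cells.

Your unintended targets would be Ly6G+ cells, whose removal itself worsens tissue loss. However well replicated, ablation versus vehicle could credit macrophages with their protection.

These cells rise from about day five, after the monocytes, and probably aren't derived from them. Yet they can be GFP+, F4/80+, CD68+ and mononuclear, so your confirmation can't tell the two apart. Budget for four arms: ablation, vehicle, anti-Ly6G and isotype. In each, reserve ears for recounting both subsets with Ly6C and Ly6G (clone 1A8), ideally supported by separate CX3CR1 reporter mice. Then use the variability of ear area to decide whether ten per arm is enough.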